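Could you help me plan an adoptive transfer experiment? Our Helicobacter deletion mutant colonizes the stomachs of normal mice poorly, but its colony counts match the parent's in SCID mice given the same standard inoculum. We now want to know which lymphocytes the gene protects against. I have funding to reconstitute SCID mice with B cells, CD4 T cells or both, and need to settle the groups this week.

First, compare both strains in SCID mice at your standard inoculum and at least tenfold lower. A permissive host can let a poor colonizer catch up, possibly because burdens plateau, so your match does not yet implicate lymphocytes. Evidence for this masking is limited, so check it directly.

If the strains separate where the parent still colonizes reliably, confirm in fresh mice with a complemented mutant. That defect needs no lymphocytes, and transfers should ask whether they widen it. If equality holds near the parent's infectious threshold, and the defect in normal mice emerges alongside adaptive responses, proceed with your transfers.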